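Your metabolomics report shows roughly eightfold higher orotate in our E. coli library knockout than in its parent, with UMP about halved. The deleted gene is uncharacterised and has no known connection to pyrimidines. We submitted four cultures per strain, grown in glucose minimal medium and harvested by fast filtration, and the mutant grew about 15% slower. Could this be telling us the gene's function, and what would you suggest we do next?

It could, but my first bet is a difference in pyrE expression unrelated to the gene's function. High orotate with low UMP points to a bottleneck at PyrE. Common K-12 strains, including MG1655 and the Keio parent BW25113, carry the rph-1 frameshift, which already lowers downstream pyrE expression. Faster-growing suppressors arise readily in minimal medium, so your parent stock may even be the one that changed.

First, sequence the rph and pyrE region in both stocks, and check where your deletion lies by mapping its construction primers onto the current annotation. If it's nearby, the deletion or cassette could be affecting pyrE directly. Wherever it lies, look at both strands, since a library deletion can clip a neighbouring gene or its promoter. Also grow both strains with 20 µg/mL uracil. If the growth gap closes, that supports pyrimidine limitation, though it won't identify the cause.

The deciding test is to move the deletion into fresh parent by P1 transduction, remove the cassette, and compare three independent isolates, since replicate cultures of one clone share any secondary mutation. If a neighbour is clipped, build a narrower deletion instead, because that damage survives both transduction and cassette removal. Alongside that, complement the original mutant from a low-copy plasmid carrying your gene alone, with an empty-vector control.

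If the phenotype follows the deletion and complementation reverses it, you have a real lead. I'd then measure pyrE expression and PRPP, the enzyme's other substrate, and test the deletion in an rph-repaired background. If it doesn't follow and no clipped neighbour explains it, sequence both original genomes before paying for more metabolomics.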